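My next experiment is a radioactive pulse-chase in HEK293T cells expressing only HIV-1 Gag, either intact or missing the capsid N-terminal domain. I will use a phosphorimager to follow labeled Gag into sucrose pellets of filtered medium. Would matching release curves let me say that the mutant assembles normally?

No, because the curves track sedimentable protein whatever its structure. This mutant reaches the pellet even though its HEK293T producer cells show dense membrane patches without recognizable particles.

Set aside unlabeled dishes from the same transfection, including intact Gag and empty vector. Fix with 2.5% glutaraldehyde at 48 hours and inspect thin sections by electron microscopy, repeating if intact Gag gives no 100 nm spheres. Image pellets as well before asserting that no particles escape. If the mutant shows only patches, report abnormal assembly however closely the curves match.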